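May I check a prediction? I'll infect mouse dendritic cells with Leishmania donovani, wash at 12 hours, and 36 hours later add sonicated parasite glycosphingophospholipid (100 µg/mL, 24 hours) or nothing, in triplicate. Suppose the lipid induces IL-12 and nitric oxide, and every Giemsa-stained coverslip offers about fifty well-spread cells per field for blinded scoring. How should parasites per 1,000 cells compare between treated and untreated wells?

Nitric oxide kills amastigotes in mouse cells, and 24 hours is enough for that to show, so the question is whether anything else could move your count.

A sonicated amphiphile at 100 µg/mL could also damage membranes or loosen cells from glass, letting rinsing and staining remove heavily infected ones. To mimic substantial killing, though, it should leave thinner coverage or rounded cells. You have about fifty well-spread cells per field on every coverslip and are normalising to cell number, so toxicity or selective detachment is unlikely to matter much.

The wash may leave some extracellular promastigotes, but it precedes treatment and affects both groups equally, as do the later fixation and Giemsa staining. The lipid or sonicator probe could introduce endotoxin, which would affect what you credit for the activation, but not the direction of the result.

You should see clearly fewer parasites per 1,000 cells in treated wells, probably through both fewer amastigotes per infected cell and fewer infected cells. About twenty fields per coverslip will give you that count. The size of the drop depends on how much nitric oxide is made, but immune activation is the likeliest explanation for it.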